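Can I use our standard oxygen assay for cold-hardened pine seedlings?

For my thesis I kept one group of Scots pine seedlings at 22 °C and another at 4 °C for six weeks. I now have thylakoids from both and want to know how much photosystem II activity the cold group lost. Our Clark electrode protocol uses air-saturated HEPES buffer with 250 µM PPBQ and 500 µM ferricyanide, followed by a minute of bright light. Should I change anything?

Yes, start each run at zero oxygen. Illuminated pine thylakoids consume oxygen, apparently near photosystem I, and PPBQ and ferricyanide do not shut that down. Cold acclimation strengthens it. In air, your warm traces may turn over early and your cold traces may actually fall, making the loss look much worse than it is. The dark baseline will not reveal this.

Keep your buffer, but bubble nitrogen into the closed chamber until the signal is zero. Add the thylakoids with the light off and **go on bubbling until it is zero again**, about 8–10 seconds, because the addition lets oxygen back in. Shut off the nitrogen, seal with no bubbles, and start your minute of light straight away. Handle both groups identically.

Use the first linear stretch, before evolved oxygen builds up. The drift-corrected slope (nmol/mL/min) × mL × 60 ÷ µg chlorophyll gives net µmol O₂ per mg chlorophyll per hour. Give the net one-minute yield as well.

The evidence behind this is modest, so also try some of each preparation in air. Weaker or inverted traces there indicate the interference.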